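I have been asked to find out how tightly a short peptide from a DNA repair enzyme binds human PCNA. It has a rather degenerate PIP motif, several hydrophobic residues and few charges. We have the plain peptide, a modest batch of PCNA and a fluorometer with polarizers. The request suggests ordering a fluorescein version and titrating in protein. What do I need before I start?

That degenerate PIP motif catches my eye, because it points to weak binding in a pocket that p21 occupies tightly. A weak tracer would stay mostly free unless I spent far more PCNA. Bench experience also says that dyes can make soluble peptides insoluble. Nothing obliges me to label the repair peptide, so I can put the dye on a p21 peptide and watch mine push it off.

I'll check that labeled p21 stays dissolved, then titrate PCNA into it for its Kd. With PCNA set at half-maximal binding, I'll add increasing amounts of the plain repair peptide. I need a sigmoidal drop in polarization from that peptide and none from a nonbinder. This arrangement is established for Mif2 and Ame1 on yeast Mtw1-Nnf1, so those controls have to earn it for PCNA.

A competition fit will give an indirect affinity, which I'll report as approximate. If anyone later wants PCNA mutants tested, I'll measure the repair peptide directly, since mutations could weaken p21 too. Today I'm ordering labeled p21.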